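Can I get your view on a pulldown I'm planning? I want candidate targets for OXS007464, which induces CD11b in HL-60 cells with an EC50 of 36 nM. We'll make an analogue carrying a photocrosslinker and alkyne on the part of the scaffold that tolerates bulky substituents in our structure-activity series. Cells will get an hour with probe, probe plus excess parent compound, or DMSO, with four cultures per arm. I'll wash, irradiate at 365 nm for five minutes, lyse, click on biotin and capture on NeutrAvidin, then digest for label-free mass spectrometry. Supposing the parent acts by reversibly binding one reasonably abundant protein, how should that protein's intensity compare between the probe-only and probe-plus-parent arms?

The comparison depends on the probe occupying the parent's site when the light comes on. The parent does not need to bind covalently to compete, because it only has to keep the probe out until crosslinking is over.

The step I would think about most is the wash, since both compounds can then begin to leave. If the 36 nM EC50 roughly reflects affinity, the bound lifetime could be seconds to minutes. Losing the result, though, would require nearly all the probe to escape the cells before crosslinking. A cell-permeable, fairly lipophilic compound is usually partly retained and can rebind, and retained parent continues to compete. A quick, cold wash followed by immediate irradiation should cost some signal without erasing the contrast. You can also include the same compound concentrations in the irradiation buffer.

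The other concern is that the added groups could weaken binding. Your structure-activity series makes a severe loss unlikely, and checking that the finished probe still induces CD11b will confirm this and guide its dose. Keep it near its own active concentration, with parent in roughly 20- to 50-fold excess if solubility allows, because a heavily saturating probe is harder to compete and labels more bystanders. Crosslinking yields are often low, but a reasonably abundant target should still be detectable.

I would expect the protein to be clearly more intense in the probe-only arm, probably by severalfold as a rough estimate, with the probe-plus-parent arm falling towards the DMSO background. Competition need not be complete, since some nonspecific labelling and bead binding will remain. Most bystanders will be similar in the two probe arms, so prioritize proteins that are both enriched over DMSO and reduced by parent, including those that become undetectable with parent. These are candidate binders whose role in CD11b induction you can then test.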